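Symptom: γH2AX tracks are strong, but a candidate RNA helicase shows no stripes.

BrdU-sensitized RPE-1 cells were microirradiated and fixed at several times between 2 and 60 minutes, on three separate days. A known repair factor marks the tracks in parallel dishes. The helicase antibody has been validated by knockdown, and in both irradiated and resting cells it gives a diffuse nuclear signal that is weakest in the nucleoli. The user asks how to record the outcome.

Record it as no detectable recruitment under these conditions. A blank result is suspect when a protein resides mainly in nucleoli, whose brightness can hide real stripes. In that case, as with EXOSC10, it is worth trying 40 nM actinomycin D for one hour before irradiation to disperse the protein. This helicase is faintest in nucleoli, so that explanation does not apply and the pretreatment is unnecessary. Your controls show that damage and staining worked. Score the existing images normally, and state the laser settings and times examined.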